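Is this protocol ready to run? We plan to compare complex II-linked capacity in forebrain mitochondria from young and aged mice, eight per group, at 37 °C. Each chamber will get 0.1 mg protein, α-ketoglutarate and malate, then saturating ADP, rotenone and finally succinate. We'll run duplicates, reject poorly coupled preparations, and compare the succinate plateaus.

Best answer: Your last measurement takes place in liquid that still holds everything from the earlier steps. Whenever reactions run in unchanged liquid, their products can collect until they govern the rate. Breast cancer cells left for days in one medium, for example, can barely respond to estradiol, probably because their own secretions blunt its effect. Extra hormone doesn't help, but daily replacement does.

Your troublesome product is probably oxaloacetate, a potent inhibitor of complex II. Rotenone limits its formation from malate, but aspartate aminotransferase can also make it, and α-ketoglutarate pushes that way. Succinate rates can fall 40% or more below those with glutamate, though the size may differ under your conditions. An age difference of about a fifth could disappear, even with good coupling and tight duplicates.

So change the opening substrates, because rotenone doesn't make them irrelevant. Leave out α-ketoglutarate and start with 10 mM glutamate and 2 mM malate, so that the aminotransferase consumes oxaloacetate. Add 2 mM ADP and 10 mM pyruvate, then about 1.5 µM rotenone and 10 mM succinate, titrating to confirm that those doses suffice. Compare the plateaus from these runs, and give α-ketoglutarate its own chamber if you need it.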